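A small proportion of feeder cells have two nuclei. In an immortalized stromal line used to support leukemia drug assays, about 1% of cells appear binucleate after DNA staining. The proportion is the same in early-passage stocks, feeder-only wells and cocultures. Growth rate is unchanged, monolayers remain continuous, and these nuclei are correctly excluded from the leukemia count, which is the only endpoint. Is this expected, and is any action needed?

Yes, this is expected, and no action is needed. About 1% binucleate cells is an ordinary background level for an immortalized stromal line. They usually arise when a cell completes nuclear division but fails to finish cytokinesis, and some apparent examples are simply neighboring cells whose shared boundary is invisible with a DNA stain.

Your observations already cover the things that would matter. The same proportion in early-passage stocks argues against drift in culture, and the match between feeder-only wells and cocultures shows that the leukemia cells aren't inducing it. Growth and monolayer coverage are normal, and because these nuclei are correctly excluded from the leukemia count, they don't affect your endpoint. There is no reason to reclone, karyotype or replace the line on this evidence.

Carry on with your usual passage limit and routine mycoplasma testing. It is handy to save a representative image with a note of the 1% baseline, so that the next person who spots these cells knows they are normal. If you test drugs that disrupt cell division, such as Aurora kinase inhibitors, you may see more multinucleate feeders in those wells as an expected drug effect. I would only revisit the line itself if the proportion rose steadily in untreated wells, particularly alongside slower growth, enlarged flat cells or poorer leukemia survival, in which case thawing an early vial is the simple remedy.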